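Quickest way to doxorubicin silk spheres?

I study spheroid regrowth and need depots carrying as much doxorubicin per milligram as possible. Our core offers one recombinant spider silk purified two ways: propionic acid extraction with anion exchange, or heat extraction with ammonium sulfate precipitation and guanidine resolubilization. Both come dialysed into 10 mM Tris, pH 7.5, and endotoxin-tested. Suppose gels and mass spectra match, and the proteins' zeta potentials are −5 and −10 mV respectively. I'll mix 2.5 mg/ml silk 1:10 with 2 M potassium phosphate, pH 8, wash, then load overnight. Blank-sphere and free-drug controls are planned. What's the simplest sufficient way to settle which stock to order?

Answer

Doxorubicin is mostly cationic at pH 7.5, so the −10 mV stock looks attractive, but consider what that number describes. It belongs to soluble protein, before 2 M phosphate forces it to separate and form beta sheets. Loading per milligram depends on the finished spheres, including their internal packing and accessible hydrophobic sites. A 5 mV gap is also small for a protein zeta measurement, so I wouldn't order on that basis.

Nor do matching gels and spectra make the stocks interchangeable. They largely exclude truncation and covalent damage, but say little about folding, soluble aggregates or bound residues left by acid versus heat and guanidine. Dialysis into the same Tris removes free salts without necessarily erasing that history, and existing aggregates can seed different spheres. Endotoxin has been tested, and your blank spheres cover carrier toxicity, so neither should drive the choice.

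That leaves a direct loading comparison, where the overnight step deserves some thought. The usual shortcut counts everything missing from the supernatant as loaded. Over those hours, however, doxorubicin can stick to plastic, degrade, or aggregate and sediment, especially if alkaline phosphate seeps from incompletely washed spheres. Loosely attached drug then comes off in the first rinses. Either effect could flatter a preparation that actually delivers less to your spheroids, so the useful number is what remains in the washed particles.

Ask the core for a small aliquot of each and make three little sphere batches per stock, side by side, with your intended protocol. Load equal sphere masses overnight in the dark, wash as you would for dosing, extract with acidified alcohol, and read against standards in that solvent. Carry one drug-only tube through the same steps to reveal any precipitate masquerading as cargo. Order whichever gives more drug per milligram of recovered spheres, or the cheaper one if the difference is within batch scatter. I couldn't confidently predict the winner, but this two-day comparison is very likely to settle your purchase.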